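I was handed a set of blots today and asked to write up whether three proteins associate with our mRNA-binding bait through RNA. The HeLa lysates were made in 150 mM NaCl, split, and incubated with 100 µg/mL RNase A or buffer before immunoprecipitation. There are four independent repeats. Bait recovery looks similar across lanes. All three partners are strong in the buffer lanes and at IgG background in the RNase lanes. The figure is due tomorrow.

My first thought is whether digestion in ordinary lysis buffer is enough. It can mislead when a partner stays bound, because a compact ribonucleoprotein particle may keep its RNA out of the enzyme's reach. If I had a persistent band, I would need digestions at 450 and 600 mM NaCl, each with its own untreated control, before I could say what it meant.

Here, though, all three partners have already come off at 150 mM. The enzyme evidently reached the RNA that mattered. The buffer lanes show that the associations survive the incubation itself, and the steady bait signal rules out a failed immunoprecipitation. Extra salt conditions would not change the answer.

I will quantify the blots in the usual way, dividing each partner signal by its bait signal and expressing the treated value as a fraction of the matching buffer value. I will plot all four repeats and describe the three associations as RNA-dependent under these conditions. The figure can go out tomorrow with the data we have.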